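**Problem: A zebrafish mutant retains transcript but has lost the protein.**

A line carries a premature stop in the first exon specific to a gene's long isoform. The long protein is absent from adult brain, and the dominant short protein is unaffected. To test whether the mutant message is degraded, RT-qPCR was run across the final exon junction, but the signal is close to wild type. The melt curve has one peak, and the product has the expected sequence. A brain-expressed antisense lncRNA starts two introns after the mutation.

Concluding that the message escapes decay could credit the long isoform with another RNA's signal. The lncRNA's promoter may also fire in the sense direction, making a transcript that joins an unannotated first exon to the final host exons. It would lack the mutation yet give exactly the same amplicon. Such an RNA arises at Trdn in mouse heart, but your locus needs its own test.

**Remedy**

1. Move the forward primer to a host exon upstream of the lncRNA's promoter. Amplify across a splice junction absent from the short isoform. This is the essential change.
2. Run the old and new assays on both genotypes, with a calibrator tissue that expresses the long isoform and has a silent internal promoter.
3. For each assay, compute Q = E^(Cq of calibrator − Cq of sample), where E is the amplification factor per cycle. A much larger Q at the final junction suggests internal initiation.
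4. Look for the new first exon in stranded brain RNA-seq, and confirm it by 5′ RACE.

Judge transcript loss from the new assay, normalized to stable reference genes.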